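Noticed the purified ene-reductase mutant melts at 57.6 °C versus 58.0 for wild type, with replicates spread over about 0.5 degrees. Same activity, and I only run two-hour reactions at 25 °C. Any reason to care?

No, carry on using the mutant. A 0.4 °C difference is within the spread of your replicates, so these data don't distinguish it from wild type. Even if more measurements showed the shift to be real, it would be very small for a mutation, and useful variants often give up several degrees without any practical cost.

Your reactions also run more than 30 °C below the melting temperature, where thermal unfolding should be negligible over two hours. The matching activity is the more relevant result, and it tells you the enzyme is doing its job. I'd keep the same enzyme loading, buffer and storage conditions you use for wild type, and I wouldn't spend protein on more melting curves.

It would only be worth another look if the work changed:

- If you move to much longer or hotter reactions, or add a lot of cosolvent, melting temperature becomes an incomplete guide to working lifetime. Incubate both enzymes under the new conditions for the full reaction time, then compare their remaining activity in your usual assay.
- If you stack more mutations onto this one, small losses can add up. Run wild type alongside each new variant in the same buffer, and take notice when the total drop reaches about 5 °C or the soluble yield starts to fall.

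For your write-up, give both means with their standard deviations and the number of replicates, and say that the mutation had no detectable effect on melting temperature or activity under the conditions tested.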